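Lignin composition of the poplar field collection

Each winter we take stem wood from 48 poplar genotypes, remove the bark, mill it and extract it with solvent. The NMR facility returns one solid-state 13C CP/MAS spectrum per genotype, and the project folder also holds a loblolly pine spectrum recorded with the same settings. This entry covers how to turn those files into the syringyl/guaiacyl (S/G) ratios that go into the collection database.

These spectra arise when magnetization passes from protons to carbons in the spinning wood. S carbons 3 and 5 resonate near 153 ppm, overlapping G carbons 3 and 4 near 148 ppm. Do not separate them by subtracting the pine. Softwood has a 153 ppm shoulder of its own, which probably explains why subtraction roughly halves S/G and narrows the differences between genotypes, even though their order largely survives.

1. Confirm the acquisition settings. Equal S and G response is reasonable at 50 MHz for carbon, about 7 kHz spinning and a 2 ms ramped contact. At higher fields or speeds, verify it or request multiCP.

2. Assign one peak to S at 153 ppm and two to G at 148.5 and 146.5 ppm. Model overlapping neighbors too, so that their intensity is not miscounted.

3. Choose pseudo-Voigt shapes, initially 90% Gaussian. Starting values influence overlapping fits, so take positions and widths from two-dimensional carbon correlation spectra of 13C-enriched wood. Failing that, estimate widths from the pine and the most S-rich poplar, although this shortcut is untested.

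4. Optimize one representative spectrum, permitting shifts of about 0.1 ppm and small changes in width and shape. Tight limits keep each peak on its assigned carbons.

5. Fix everything except the amplitudes, and fit the whole collection. This is the essential constraint, because unconstrained peaks can trade area by drifting or broadening.

6. Use the areas to calculate S/G = A(153) / [A(148.5) + A(146.5)]. Both units contribute two carbons, so no correction is required.

7. Repeat from about seven starting conditions covering 90% to 10% Gaussian, and enter the mean and standard deviation. A deviation of 0.1–0.2 is normal and does not measure accuracy.

8. Inspect residuals at both extremes and compare a few genotypes with HSQC, because the method has not performed equally well in every lab. HSQC is semi-quantitative, so treat agreement as support only.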